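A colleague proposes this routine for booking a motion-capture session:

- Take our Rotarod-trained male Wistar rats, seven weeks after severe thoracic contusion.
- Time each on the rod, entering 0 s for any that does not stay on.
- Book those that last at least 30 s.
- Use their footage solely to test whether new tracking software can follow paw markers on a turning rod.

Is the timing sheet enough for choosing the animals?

Yes. After this injury, some trained rats do not grasp the rod, and their zeros look like those of rats that try and fall. When estimating recovery, you would record attempts separately and analyze with and without those zeros, since the animals might be unwilling or unable.

This sheet only selects rats that will supply footage for a software test. A rat that won't walk on the rod supplies no more than one that can't, and nobody is drawing conclusions about recovery. Score as proposed and book the rats that reach 30 s.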